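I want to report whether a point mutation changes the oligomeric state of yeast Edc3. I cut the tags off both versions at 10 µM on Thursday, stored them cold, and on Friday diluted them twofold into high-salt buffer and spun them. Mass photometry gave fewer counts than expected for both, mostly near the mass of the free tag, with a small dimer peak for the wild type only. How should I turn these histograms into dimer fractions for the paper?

Make fresh samples before calculating anything, because these histograms may represent only what escaped pelleting. Edc3 condenses at under 1 µM, and neither salt nor glycerol reliably reverses it. A missing dimer peak could simply mean missing protein.

Arginine dissolves these condensates, and works at lower doses after an hour than after a day. For each variant, cleave aliquots and add pH-adjusted arginine within an hour of condensation, trying 0, 50, 100, 250, 500 and 750 mM at equal protein concentration. Inspect, spin, and compare supernatant with unspun bands. Adopt the lowest dose that recovers nearly all of both variants. No dose is validated for yield, so this gel matters.

Check that the protease tolerates it, cleave in it, and retain it while removing the tag. Measure that day, diluting at the last moment, with matching arginine in blanks and calibrants. With M monomer counts and D dimer counts, the fraction of subunits in dimers is approximately 2D/(M + 2D). Repeat at a second residual arginine concentration, since arginine itself may weaken dimers.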